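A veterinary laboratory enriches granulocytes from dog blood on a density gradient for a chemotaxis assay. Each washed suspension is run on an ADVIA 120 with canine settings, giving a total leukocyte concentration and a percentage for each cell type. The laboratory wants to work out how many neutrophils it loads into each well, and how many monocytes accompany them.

Let the true neutrophil and monocyte fractions be N and M. Isolation releases myeloperoxidase, so a proportion f of neutrophils stains weakly enough to enter the monocyte gate. The analyser therefore reports (1 − f)N and M + fN. Since N greatly exceeds M, even a small f badly inflates the monocytes, and since f is unknown, you cannot correct the printout. The baso channel's total concentration, T, does not depend on peroxidase. Measure N and M by stained cytospin or lineage-marker flow cytometry; a volume V then contains TVN neutrophils and TVM monocytes. Evidence is limited, so check for the shift in dogs against whole-blood plots.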